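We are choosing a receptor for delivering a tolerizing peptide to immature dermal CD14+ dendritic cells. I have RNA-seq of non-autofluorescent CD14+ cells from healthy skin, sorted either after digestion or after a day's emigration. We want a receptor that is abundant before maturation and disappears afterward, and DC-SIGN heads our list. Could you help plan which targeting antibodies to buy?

Rebuild the ranking before ordering, because it may point you at macrophages. Your digest includes CD14+CD1c− macrophages that stay in tissue, whereas the emigrants are essentially CD1c+ dendritic cells. Macrophage receptors therefore seem to vanish with maturation.

Sort CD14+CD1c+ cells from both preparations, including dim positives, and rank again. Buy antibodies against receptors confirmed on fresh double-positive cells, which you should expect to lack surface DC-SIGN. Reports on this split are mixed, so also digest some spent dermis and verify that the CD1c− cells stayed behind.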